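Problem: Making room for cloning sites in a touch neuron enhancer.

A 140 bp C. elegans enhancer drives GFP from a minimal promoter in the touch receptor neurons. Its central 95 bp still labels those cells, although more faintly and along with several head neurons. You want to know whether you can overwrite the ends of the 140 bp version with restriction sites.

Test the replacements first. A core that works alone can be silent between mutated flanks, because deletion and substitution create different neighbors, spacing and junctions. Your core's fainter, wider pattern warns that it may be controlled differently from the intact enhancer. Delete the left flank, the right flank and both, then make three matching substitutions at constant length. Score touch neurons and other cells separately in several independent, marker-positive lines beside the intact reporter. Confirm any silence with a second replacement sequence. How often these tests disagree is unknown, so check your final design directly.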